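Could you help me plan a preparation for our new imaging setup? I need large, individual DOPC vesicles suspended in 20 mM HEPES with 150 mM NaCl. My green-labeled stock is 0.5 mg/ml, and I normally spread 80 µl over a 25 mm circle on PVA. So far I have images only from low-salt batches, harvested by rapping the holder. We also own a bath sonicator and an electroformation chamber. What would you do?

Stay with PVA, but reduce your 80 µl to about 13 µl and harvest with a pipette. Rapping has worked because low-salt vesicles are already separate, closed spheres. In your HEPES saline they will grow large but remain attached as crowded hemispheres, and a rap will dislodge whole clusters.

Your other equipment offers little help. A few seconds of sonication gives smaller vesicles with internal tubules and adhering debris. Electroformation can grow vesicles in saline at around 300 Hz and 2 V peak to peak, but few come loose.

Here is the plan I would follow.

1. Plasma clean the glass, spin on 5% PVA (molecular weight near 145,000), and allow 30 minutes at 50°C for drying.
2. Distribute the lipid uniformly at about 1.3 µg/cm², so that vesicles have space between them. Your circle covers 4.9 cm², making the volume 1.3 × 4.9 / 0.5, or roughly 13 µl.
3. Keep the glass under vacuum for a minimum of two hours.
4. Add 1 ml of your buffer and leave it for about an hour at room temperature.
5. Focus at the film and then a few micrometers higher to see how crowded the growth is. Set the holder down softly whenever you move it.
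6. Place your tip just above the surface and gently cycle 200 µl up and down. This replaces rapping entirely.
7. Treat the viewing chamber with 3 mg/ml beta-casein for five minutes to prevent bursting, then bring the vesicles over with a cut tip.

Judge the batch in that final chamber, where you want unblemished single vesicles around 10–100 µm across. Groups of touching rings call for less lipid and fewer bumps, while small or tubule-filled vesicles call for softer handling. This advice comes from images rather than counted yields, so be ready to adjust the volume.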